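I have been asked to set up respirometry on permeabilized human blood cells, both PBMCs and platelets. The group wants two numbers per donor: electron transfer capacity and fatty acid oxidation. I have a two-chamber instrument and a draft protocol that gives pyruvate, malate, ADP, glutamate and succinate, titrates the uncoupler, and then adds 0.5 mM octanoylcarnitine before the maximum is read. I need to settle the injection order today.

My first instinct is that more fuel cannot hurt, but in these cells that last addition can lower uncoupled flux. I would be labelling a depressed rate as the maximum. Nor would the step measure fatty acid oxidation, since the other substrates already drive respiration.

So I need to split each sample. In one chamber I will omit octanoylcarnitine and read electron transfer capacity at the uncoupled plateau on pyruvate, malate, glutamate and succinate.

The other chamber stays coupled while I give ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. Fatty acid oxidation is the flux after cytochrome c minus the low-malate flux. I can add the remaining substrates and uncouple afterwards, but I will not call that rate maximal until it matches an octanoylcarnitine-free run.

How large is the loss? The evidence is only example traces, so I should pilot it. I will inject at the uncoupled plateau, subtract antimycin-resistant consumption from the readings just before and after, and calculate 1 − (after/before). A vehicle injection will show me how much is drift.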